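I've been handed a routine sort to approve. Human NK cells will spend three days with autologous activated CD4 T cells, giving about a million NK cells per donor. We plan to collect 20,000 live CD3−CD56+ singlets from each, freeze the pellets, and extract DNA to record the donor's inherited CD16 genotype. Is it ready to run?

This selects cells by a marker that has had time to change hands, and such markers misidentify their new holders. In PET tracking, metal released by dying cells settles in bone and passes for cells that aren't there. Here, some NK cells will acquire CD3 and dim CD4, so the gate will lose them, probably including those that received help.

That matters only if I need the full count, or if the lost cells differ in what I'm measuring. Inherited genotype is identical in the cells kept and discarded, and even losing 40% leaves far more than I need. I'll approve the ordinary CD3−CD56+ gate, collect 20,000 cells per donor, and freeze them as written.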